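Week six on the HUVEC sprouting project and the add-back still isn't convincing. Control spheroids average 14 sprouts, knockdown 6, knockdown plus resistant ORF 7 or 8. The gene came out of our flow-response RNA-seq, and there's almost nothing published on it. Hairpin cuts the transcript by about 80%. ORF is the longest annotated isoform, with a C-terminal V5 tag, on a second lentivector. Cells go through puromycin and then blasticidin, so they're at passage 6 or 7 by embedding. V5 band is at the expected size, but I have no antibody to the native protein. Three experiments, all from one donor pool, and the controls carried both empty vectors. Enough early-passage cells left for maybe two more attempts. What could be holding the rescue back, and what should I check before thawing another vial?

My first suspicion is an off-target effect, because the phenotype rests on one hairpin. Next come the wrong isoform, interference from the V5 tag, and uneven or excessive expression. Passage is less likely, since your double-vector controls still sprout well.

Before thawing, I'd check these:

- Look at exon coverage and junctions in your RNA-seq. If HUVECs mainly use another isoform, clone that one.
- Check the sequence for a C-terminal targeting signal, such as a PDZ-binding motif, CAAX box or GPI anchor signal. V5 could block these while giving a perfect band, so make an untagged version regardless.
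- Stain any leftover cells for V5 to see the positive fraction and localization, and compare total transcript with controls by qPCR. If expression is patchy or far above normal, adjust the viral dose or promoter.

Spend the first vial on two independent siRNAs or hairpins alongside the original, confirming knockdown by qPCR. If they silence equally well but sprouting stays normal, the original is probably off-target and I'd stop the rescue.

If they reproduce the defect, use the last vial for the untagged HUVEC isoform, with an ORF-only control to reveal inhibition from overexpression. Putting hairpin and ORF on one vector saves a selection and lets you embed earlier. If rescue still fails, confirm with CRISPRi in a second donor pool. At that stage, also check whether the V5 protein is soluble and look for a binding partner, since a subunit of an obligate complex sometimes rescues only when its partner is co-expressed.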